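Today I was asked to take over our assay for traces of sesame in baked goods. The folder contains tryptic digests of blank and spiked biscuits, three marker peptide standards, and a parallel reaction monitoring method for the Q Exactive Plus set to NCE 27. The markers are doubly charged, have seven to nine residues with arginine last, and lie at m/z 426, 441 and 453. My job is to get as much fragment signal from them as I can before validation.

The ions I measure are made when precursors collide with gas, and they count only if they avoid breaking again. Short peptides with a mobile proton probably need very little energy for the first break. That would explain why markers like mine tend to be strongest at direct CE 10-12. The inherited setting converts to about 21 or 22, so trimming a few units would still leave me too high.

I will run the standards at 10 first, since the instrument goes no lower, and work upward in twos until the loss is obvious. Then I will graph roughly ten leading fragments and their total. If everything slopes downhill from the first injection, the series has still worked, and I will log a maximum at the instrument limit.

Biscuit extract may interfere with my biggest fragment, so I need a clean quantifier, its own best energy, and usable qualifiers. Evidence for the low range comes from a single instrument, so I will check my choices against NCE 27 in triplicate using spiked digest.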